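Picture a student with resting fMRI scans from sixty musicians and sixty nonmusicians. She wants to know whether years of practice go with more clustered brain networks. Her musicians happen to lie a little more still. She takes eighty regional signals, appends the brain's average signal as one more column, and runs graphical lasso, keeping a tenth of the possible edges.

What does that column buy her? Essentially nothing. Although partial correlation supposedly controls for every other series, her metrics will track motion just as before. Graphical lasso is vulnerable at roughly 5–25% density and settles down only in denser graphs, so stillness could masquerade as musicianship.

She should regress each region on the global average, with an intercept, and build networks from the residuals. That does reduce motion dependence. It can also distort group differences, and the evidence is limited, so she should run both versions and compare their correlations with head displacement.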